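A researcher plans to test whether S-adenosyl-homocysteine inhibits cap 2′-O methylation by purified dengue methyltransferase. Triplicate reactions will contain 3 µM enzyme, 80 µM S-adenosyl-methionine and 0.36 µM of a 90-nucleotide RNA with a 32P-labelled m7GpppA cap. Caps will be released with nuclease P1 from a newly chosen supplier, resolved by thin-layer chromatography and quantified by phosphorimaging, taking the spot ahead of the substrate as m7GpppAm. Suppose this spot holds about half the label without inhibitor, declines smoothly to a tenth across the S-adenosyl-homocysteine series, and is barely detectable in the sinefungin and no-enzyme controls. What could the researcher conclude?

The step I want to examine first is the digestion, because a new nuclease P1 preparation brings its own salts, zinc, stabilizers and possibly contaminating activities. Salts can shift migration on a thin-layer plate, and a phosphatase or pyrophosphatase could create another labelled species. Position alone therefore does not prove that the leading spot is m7GpppAm.

But what would an impostor have to do? It would need to hold half the label, depend on the methyltransferase, disappear with sinefungin and decline smoothly with S-adenosyl-homocysteine. Every sample receives the same nuclease, so breakdown of the substrate cap would also appear in the no-enzyme control. A hydrolase contaminating the methyltransferase should not respond to both cofactor analogues. The cap is already N7-methylated, leaving 2′-O methylation as the expected reaction, and internal methylation would not shift a label confined to the released cap. Even if methylation slowed P1 cleavage and left an extra nucleotide attached, that spot would still report methylation. Running an authentic standard through the same digest would settle its exact identity, but the inhibition reading does not hinge on that.

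I also wonder whether the inhibitor could alter digestion or chromatography. At ordinary micromolar assay concentrations it adds negligible salt, and it has no evident way to block P1 selectively on methylated caps. The S-adenosyl-methionine may contain a little S-adenosyl-homocysteine, and cap methylation generates at most 0.36 µM more. That background, together with the excess of enzyme over RNA, could shift the apparent potency but could not create the dose response.

The researcher can conclude that S-adenosyl-homocysteine inhibits cap 2′-O methylation by dengue methyltransferase in a concentration-dependent way, cutting conversion from about 50% to 10%, a reduction of roughly 80% in product. Any half-inhibitory concentration applies to these conditions, including 80 µM S-adenosyl-methionine and 3 µM enzyme, and should not be reported as a binding constant.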